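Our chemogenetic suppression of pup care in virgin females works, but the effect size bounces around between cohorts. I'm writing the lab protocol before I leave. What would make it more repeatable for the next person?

Standardise pup experience first, since virgins become more maternal with each exposure, and even one drug-free encounter may make care harder to suppress. Give ligand at the first encounter, with no pup screening or baseline beforehand, and put any vehicle session between two ligand sessions.

1. Specify strain, age and days of single housing, and keep females pup-naive and away from breeders.
2. Use one aliquoted virus lot, recording titre and coordinates, with a fixed four week wait.
3. Fix the ligand dose, preparation and injection interval, and habituate to injections.
4. Test for five minutes at the same hour with three warm, fed pups aged two to four days, leaving cages unchanged for three days beforehand.
5. Include randomised, ligand-treated fluorophore controls in every cohort, and score blind.
6. Set histological exclusion criteria beforehand and include cohort in the analysis.

Plot your old cohorts too: shifting controls suggest husbandry, shifting DREADD animals suggest virus, drug or session order, and overlapping confidence intervals may mean sampling noise. Order may not matter in your circuit, so check whether the weaker cohorts met pups drug-free first. Leave scored example videos for your successor.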